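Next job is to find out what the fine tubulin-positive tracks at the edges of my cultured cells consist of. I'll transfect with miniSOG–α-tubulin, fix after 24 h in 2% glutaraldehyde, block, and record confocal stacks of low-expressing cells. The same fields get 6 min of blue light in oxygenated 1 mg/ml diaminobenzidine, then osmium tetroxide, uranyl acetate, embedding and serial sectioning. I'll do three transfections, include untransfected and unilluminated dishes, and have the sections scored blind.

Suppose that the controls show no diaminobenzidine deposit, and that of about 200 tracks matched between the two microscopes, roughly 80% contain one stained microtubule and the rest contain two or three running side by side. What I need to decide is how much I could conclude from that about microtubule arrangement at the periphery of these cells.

MiniSOG makes singlet oxygen under blue light, polymerising diaminobenzidine locally into a deposit that binds osmium and outlines individual tagged microtubules. Could the tag stick to itself and create the pairs and triplets? That would need appreciable self-association, but miniSOG is a small monomer, and in low-expressing cells it is diluted among native tubulin, so artificial bundling is unlikely. With clean controls and blind scoring across three transfections, I can conclude that about four in five of these peripheral tracks are single microtubules. The rest are two or three running too close together for confocal imaging to resolve, so counting fluorescent tracks would modestly underestimate the number of microtubules.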